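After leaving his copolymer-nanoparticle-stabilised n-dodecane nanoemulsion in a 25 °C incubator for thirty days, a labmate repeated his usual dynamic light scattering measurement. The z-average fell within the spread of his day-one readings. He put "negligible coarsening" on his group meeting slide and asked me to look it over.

That slide could present an ageing emulsion as stable. Dodecane ripens, and the droplet distribution can widen or turn bimodal under an almost motionless z-average. It does not always happen, so he must check. I advised comparing his first and last polydispersities, since a clear rise signals broadening. He should then measure fresh and stored samples by analytical centrifugation, which sorts droplets before detection, and overlay the volume-weighted curves. Changes in width, mean and coarse tail should be judged against replicate scatter. Until then, the slide should read "extent of coarsening undetermined".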